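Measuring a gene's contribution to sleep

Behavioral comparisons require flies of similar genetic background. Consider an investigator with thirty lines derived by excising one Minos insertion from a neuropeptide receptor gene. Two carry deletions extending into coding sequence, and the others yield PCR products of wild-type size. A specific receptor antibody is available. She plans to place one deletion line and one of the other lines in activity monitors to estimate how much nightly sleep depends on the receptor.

Normal product length does not establish normal expression. An excision line with intact exons may lack protein because of a minute or distant lesion. Using it as the control would compare mutant with mutant and could conceal the sleep effect. Before recording, stain all thirty lines alongside wild-type and null samples, and choose a control with normal protein and behavior. Test unexpectedly faint lines for complementation over a deficiency, then sequence the full gene, including introns, in those that fail. Evidence on their frequency is scant, so each collection needs checking.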